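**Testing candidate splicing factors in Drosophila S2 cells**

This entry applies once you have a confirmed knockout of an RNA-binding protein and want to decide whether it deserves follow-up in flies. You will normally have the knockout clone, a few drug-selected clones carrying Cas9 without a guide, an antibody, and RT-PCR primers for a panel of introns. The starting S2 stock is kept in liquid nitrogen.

People usually drop a candidate when knockout and control splice alike. However, selected controls can grow well on a fraction of the normal protein, concealing targets that need more. How often this happens is unknown, so check your own clones.

1. Thaw the starting stock and grow it alongside the clones. Blot them all beside 100%, 50%, 25% and 12.5% parental lysate, with a loading marker. This is the decisive step, because a band alone proves only presence.
2. Keep controls close to parental expression, and assay parental RNA as well. A control at one quarter of normal shows one quarter of a linear effect and may miss a threshold effect entirely.
3. Score spliced/(spliced + unspliced), so that changes in abundance are not mistaken for splicing.
4. Include several known targets where available, because a single responder may need very little protein.
5. Add the protein back in steps up to parental levels, and run short RNAi in parental cells, since clones can adapt.
6. Drop the candidate only if the null survives these checks. Otherwise, a null stays recorded as unresolved.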